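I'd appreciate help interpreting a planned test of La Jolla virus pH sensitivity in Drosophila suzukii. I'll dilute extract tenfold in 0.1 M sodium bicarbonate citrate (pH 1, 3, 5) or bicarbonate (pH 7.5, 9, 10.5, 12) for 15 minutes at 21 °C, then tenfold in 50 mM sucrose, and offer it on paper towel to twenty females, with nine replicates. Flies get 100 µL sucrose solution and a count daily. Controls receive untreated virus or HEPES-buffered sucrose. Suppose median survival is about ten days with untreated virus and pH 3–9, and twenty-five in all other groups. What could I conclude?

I first want to know what differs between the groups besides the state of the virus. Treated flies receive about 9 mM carried-over buffer, which neither control matches. Could that kill them and pass for infection? It would have to cut median survival from twenty-five days to ten, yet flies given the harshest buffers live as long as the virus-free controls, and untreated virus gives ten days without those buffers. A single offering of dilute citrate or bicarbonate is a very poor explanation for the deaths.

Next I wonder whether all groups swallow a similar dose, since flies can dislike strongly acidic or alkaline food. However, they have sweetened liquid with no alternative, and daily sucrose additions dilute the residue. Somewhat lower intake should still infect many flies and give intermediate survival. A complete return to control survival would require almost total avoidance at pH 1, 10.5 and 12, with no evident effect at 3 or 9. That seems unlikely, and food dye would check it easily.

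I also notice that unbuffered sucrose doesn't neutralise the treatment. The pH 1 mixture should rise to roughly 2, while the carbonate mixtures stay alkaline until carbon dioxide uptake and further dilution bring them down. Inactivation could therefore continue on the towel. This limits what I can say about its speed, but it would still be inactivation caused by pH.

I would conclude that the virus remains infectious and lethal after treatment at pH 3–9, while pH 1, 10.5 and 12 reduce infectivity enough to remove its detectable effect on survival. The transitions lie between pH 1 and 3 and between 9 and 10.5 under this protocol. Survival alone doesn't establish unchanged titre or complete inactivation, and I would neutralise the mixtures before feeding if I wanted to attribute the loss strictly to the 15 minutes.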